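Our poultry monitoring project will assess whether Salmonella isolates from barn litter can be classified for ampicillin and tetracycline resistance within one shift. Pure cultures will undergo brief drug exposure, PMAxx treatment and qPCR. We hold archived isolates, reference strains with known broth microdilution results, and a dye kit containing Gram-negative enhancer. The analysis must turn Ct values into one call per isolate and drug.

Dye conditions will be fixed separately for each antibiotic, using drug-exposed resistant and susceptible references, before any unknown is classified. In E. coli, enhancer can erase resistant cells' signal after ampicillin, yet be necessary to reveal tetracycline susceptibility. Live and heat-killed controls miss both errors because neither encounters the drug. That evidence is narrow and does not establish settings for Salmonella.

Each reference will be tested with and without drug under no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer. Provisional exposure will be 30 minutes at 37°C, at roughly 10^7 CFU/mL, in 16 µg/mL ampicillin or 8 µg/mL tetracycline. Ten minutes of dark staining will precede ten minutes of illumination on ice.

The endpoint is ΔCt, defined as dyed minus undyed Ct. A condition qualifies only if exposed resistant cells resemble live controls and susceptible cells give clearly larger values. If none qualifies, that drug receives no rapid calls.

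Every run will carry both exposed references alongside live, heat-killed and no-template controls. Failed runs will be scored indeterminate and repeated. Broth microdilution will verify all calls, with false susceptibility reported separately.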